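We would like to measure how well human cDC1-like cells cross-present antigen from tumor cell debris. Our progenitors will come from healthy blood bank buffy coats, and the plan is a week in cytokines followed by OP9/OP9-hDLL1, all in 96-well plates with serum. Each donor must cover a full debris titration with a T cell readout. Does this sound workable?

You may run short, as buffy coat progenitors don't expand during that feeder-free week. Start them directly on irradiated human bone marrow mesenchymal stromal cells (MSCs) plus OP9-hDLL1 at 3:1. Replacing parental OP9 this way boosts live numbers around tenfold and raises the cDC1-like fraction. Supply FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 each), IL-7 (1) and M-CSF (0.5) for 14 to 21 days, refreshing half weekly. Success is mixed across labs, so try both feeder mixes on the same two or three donors. Use MSCs for your titration if they produce clearly more XCR1+CLEC9A+ cells.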